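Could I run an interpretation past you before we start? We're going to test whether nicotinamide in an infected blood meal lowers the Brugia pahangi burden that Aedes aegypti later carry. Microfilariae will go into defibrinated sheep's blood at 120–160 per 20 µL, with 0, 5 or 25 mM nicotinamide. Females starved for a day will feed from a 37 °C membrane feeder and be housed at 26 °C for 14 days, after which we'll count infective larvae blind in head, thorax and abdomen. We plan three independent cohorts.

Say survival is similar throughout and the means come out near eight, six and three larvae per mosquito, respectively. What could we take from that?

Let's start with what goes in. We have six to eight microfilariae per microlitre, and a full meal is roughly 2–3 µL, so each female takes in something like 12–24. Recovering eight infective larvae in controls is reasonable. Against that, six and three are reductions of 25% and about 63%, and similar survival argues against our simply having lost the heavily infected mosquitoes.

Could nicotinamide just make them drink less? If burden tracks intake, the 25 mM group would have to average under two fifths of a normal meal. Once Aedes aegypti begins gorging on warm blood, it generally continues until abdominal stretch stops it, and these females are hungry. The additive raises osmolarity by less than a tenth, and the blood's feeding stimulants are still there. A modest change in intake is possible and could contribute to the smaller drop, but a shortfall big enough to explain the top dose would mean visibly underfilled abdomens, and we have no particular reason to expect that. Keeping engorged females, as is usual, guards against both partial feeders and non-feeders, and weighing a few would document it.

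Could we be missing larvae that have merely failed to migrate? We're counting head, thorax and abdomen, so a change of location wouldn't lower the total. Day 14 also allows enough time for normal development at 26 °C, and any larvae held back at earlier stages would represent a real reduction in infective burden at that time.

So, with the pattern holding across cohorts, we can conclude that nicotinamide in the infected meal lowers the day-14 infective larval burden in a dose-dependent way, by about a quarter at 5 mM and nearly two thirds at 25 mM. The counts leave open whether it acts directly on the parasite or through the mosquito, and at which stage.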